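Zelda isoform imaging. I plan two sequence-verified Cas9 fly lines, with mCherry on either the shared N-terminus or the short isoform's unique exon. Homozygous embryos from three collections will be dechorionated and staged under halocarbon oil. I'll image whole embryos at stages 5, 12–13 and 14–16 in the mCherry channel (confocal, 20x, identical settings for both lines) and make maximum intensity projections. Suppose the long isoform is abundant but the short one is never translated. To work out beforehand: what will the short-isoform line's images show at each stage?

If the short isoform is never translated, I expect no mCherry from its unique exon. Could the abundant long isoform pick up the tag? That would need unexpected splicing that put mCherry in frame, which is unlikely with an exon the long transcript does not use. So this line should behave optically like an untagged embryo.

But an untagged embryo is not dark. Dechorionation removes one source of background while leaving the yolk and vitelline membrane. Yolk autofluorescence is stronger with blue excitation, but remains detectable in the mCherry channel. To be negligible, it would have to be far weaker than the signal my settings are chosen for. An endogenously tagged transcription factor with a slowly maturing fluorophore is fairly dim and needs substantial laser power or gain, so I expect yolk to show. A maximum projection then keeps the brightest granules from every depth and loses the information that they lie inside the embryo.

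The yolk also moves as development proceeds, so its signal could look like regulated, tissue-specific expression. It would repeat across all three collections, and comparing two tagged lines provides no true blank.

At stage 5, I expect a diffuse or granular central glow, without the bright layer of cortical nuclei seen in the N-terminal line. At stages 12–13, I expect a more defined internal patch as the developing midgut surrounds the yolk. At stages 14–16, it should appear as a conspicuous midgut mass that becomes divided into lobes by the gut constrictions. A faint outline may appear throughout, and the same background will be present in the N-terminal line. None of this would be short Zelda. I would image stage-matched untagged embryos at identical settings and inspect single sections, accepting only nuclear signal above that control as evidence of the isoform.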